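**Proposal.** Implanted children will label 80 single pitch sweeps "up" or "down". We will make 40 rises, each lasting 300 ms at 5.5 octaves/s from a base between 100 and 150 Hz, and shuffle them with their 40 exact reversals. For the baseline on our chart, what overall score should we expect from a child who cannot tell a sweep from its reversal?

**Review.** These sounds vary in a quality other than the one being judged, and such a quality can lift a score wherever it lines up with the right answer. Here it is pitch height. Listeners tend to call high sounds "up", including steep falls, which is why thresholds are better measured by odd-one-out trials within one frequency range.

Your child may well answer that way. However, every rise has a reversed partner of identical overall height. Whatever the habit gains on one, it loses on the other, so the expected total cannot move.

Expect 40 correct out of 80, apart from sampling error. Keep the up/down task as written, pool both directions, and draw the baseline at 50%.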